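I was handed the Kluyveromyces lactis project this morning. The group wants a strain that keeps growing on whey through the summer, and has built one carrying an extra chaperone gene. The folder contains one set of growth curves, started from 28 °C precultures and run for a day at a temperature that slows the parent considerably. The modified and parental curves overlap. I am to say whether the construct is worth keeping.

I can't reject it yet. We care about weeks of warmth, and these curves cover only the period when a benefit may not have surfaced. Both strains might still be living on proteins and membranes built at 28 °C, although that is only a hypothesis. Trimming the first hours off the curves would exclude too few doublings to help.

I'll found five lineages per strain from separate colonies and hold them within 0.5 °C of the same warm temperature. Each day at the same hour, I'll read OD600 and reseed fresh medium at 0.1, transferring 0.1 × final volume / measured OD600.

I'll book the shaker for seven passages and carry on through any early tie. I don't know the delay in this species, so I'll plot each day and keep going if either strain is drifting.

Once both settle, I'll average each lineage's last three readings and run a two-sided Welch's t-test, five against five. A lead that persists across days and lineages would justify keeping the construct.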